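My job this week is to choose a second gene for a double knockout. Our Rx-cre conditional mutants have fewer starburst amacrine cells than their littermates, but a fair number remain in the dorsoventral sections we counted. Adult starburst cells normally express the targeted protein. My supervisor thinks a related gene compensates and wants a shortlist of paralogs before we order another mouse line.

Those remaining cells may still have the original gene. Rx-cre can recombine fully in nasal retina but patchily elsewhere, including where our sections passed. Evidence for that pattern is limited, so I will first map the protein in oriented wholemounts. Then I will count starburst cells in fully deleted nasal fields, report them separately against matched controls, and co-stain the remaining cells for the protein. If they all retain it, escape explains them and they give us no reason to order mice. Protein-negative starburst cells would make the paralog search worthwhile.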